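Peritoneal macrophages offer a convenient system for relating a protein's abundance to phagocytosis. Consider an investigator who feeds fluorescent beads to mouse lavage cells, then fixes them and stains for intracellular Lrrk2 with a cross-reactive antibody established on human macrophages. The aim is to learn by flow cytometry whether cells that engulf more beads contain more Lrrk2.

The choice of mouse matters most. In culture, murine macrophages make about a fifth of the human quantity, so wild-type staining may disappear into background regardless of clone. Use BAC transgenics (JAX 012466), in which the native promoter drives unmutated mouse Lrrk2 to approximately human levels. Within each bead gate, subtract the median of identically handled knockout cells from the transgenic median. Because supporting data are sparse, first check separation in lavage cells, including some from nontransgenic littermates. Disclose the overexpression, which could itself affect phagocytosis.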